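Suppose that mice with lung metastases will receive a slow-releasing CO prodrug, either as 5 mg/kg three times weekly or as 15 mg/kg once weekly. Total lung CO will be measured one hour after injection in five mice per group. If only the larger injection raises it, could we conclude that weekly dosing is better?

The measurement pools a native supply with an added one, and such sums can hide a working addition. Plants given extra vitamin B1 genes can show normal total transcript levels while accumulating the vitamin, probably because their own copies are turned down.

Here no compensation is needed. The lung's large endogenous pool probably obscures small additions, so the test favors big injections and could discard the better schedule.

The conclusion does not follow, because an effective regimen may never measurably raise tissue CO. Run both schedules concurrently, each against its CO-depleted product, with about six mice per group initially. Image weekly for two to four weeks, and choose on tolerability and the slowing of tumor growth.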